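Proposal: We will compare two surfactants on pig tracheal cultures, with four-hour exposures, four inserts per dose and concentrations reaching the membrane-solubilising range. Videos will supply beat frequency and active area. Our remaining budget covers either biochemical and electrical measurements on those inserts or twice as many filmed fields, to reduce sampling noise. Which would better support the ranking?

Review: Both endpoints are extracted from a single recording. Measurements with a common blind spot agree even when they mislead, and repeating them only increases misplaced confidence. In killer yeast assays, clearing, death staining and colony counts can all miss a change in cell shape, because each asks only about growth or survival.

Your endpoints ask only whether pixels fluctuate. In bronchial cultures, both can stay substantial or rebound after most cells die, possibly because detached material moves. Pig cultures may behave similarly, in which case the harsher surfactant could rank as safer.

Take the first option, since active area cannot establish that a frequency comes from living tissue. Sample basolateral medium for lactate dehydrogenase before filming, then wash, measure resistance and run resazurin. Check a provisional cutoff of 50% of vehicle viability against pilot histology. Plot both endpoints against viability to look for the problem in pig tissue, and remove inserts with corroborated low viability from both fits, listing them by dose as cytotoxic.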